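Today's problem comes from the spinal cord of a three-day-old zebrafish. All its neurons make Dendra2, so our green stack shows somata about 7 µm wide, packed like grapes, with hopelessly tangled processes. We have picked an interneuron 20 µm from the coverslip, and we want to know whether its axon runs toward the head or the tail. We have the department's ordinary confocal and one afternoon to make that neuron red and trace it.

Most of you would reach for 405 nm. But picture the cone of light passing through the cord. Violet converts Dendra2 along that cone, even at low power, so you would be tracing several neurons.

Use primed conversion instead. Blue light puts the protein into a state lasting milliseconds, and red light finishes the job. Conversion concentrates at the common focus, probably because it takes both beams. You need no optics to separate them.

What you do need is an aperture near 1.30 and a shallow target. Expect a zone about 4 µm tall at our depth, and twice that at 50 µm. Those sizes come from gels, so verify them in your fish.

Deliver 2–4 µW of 473 nm light and 1–2 mW of 635 nm light to the sample together, roughly one to five hundred. Sweep a 4–5 µm circle within the soma at about 2 µs per pixel, for seconds to a minute. Check with 559 nm excitation, confirm a lone red cell in side views, and give the axon 2–4 hours to fill.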